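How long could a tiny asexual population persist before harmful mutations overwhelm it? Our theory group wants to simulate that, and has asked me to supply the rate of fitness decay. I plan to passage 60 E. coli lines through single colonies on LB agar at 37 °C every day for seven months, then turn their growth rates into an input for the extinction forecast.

The usual approach is to touch a random colony and restreak, trusting the bottleneck to make the spot I touch irrelevant. That trust is misplaced. In MG1655 passaged for months under these conditions with large picks, center lines end up slower-growing and more tolerant of heat and ethanol than edge lines. With that strain, center picking would hand the theorists a steeper decay, and so an earlier extinction, than edge picking. Reviving frozen stocks before the assay wouldn't help, because the differences persist. Other strains are untested, but I should control position whichever we use.

So my main decision is to transfer from whole colonies, letting every region contribute in proportion to its cell numbers.

First, I'll found all 60 lines from one colony and freeze the ancestor. Before spreading any plate, I'll mark it, and later take the colony closest to the mark.

I'll always harvest at 24 hours. Across the range of 8 to 24 hours, older colonies give a larger average loss of growth rate per transfer, and that is the very number being requested.

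At harvest, the entire colony goes into PBS. I'll mix it well, dilute it, and plate for single colonies. Every 50 transfers, I'll store each line in 25% glycerol at −80 °C, which gives me a time series to assay alongside the ancestor.

What do I tell the theorists? I expect growth rates between those that center and edge picking would give. I can't call the decay free of selection, because simulations show that random whole-colony sampling still over-represents beneficial mutations.

I'll run all 60 lines from mixed 24-hour colonies, fit growth rate against transfer number, and deliver that slope with the sampling method and colony age attached.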